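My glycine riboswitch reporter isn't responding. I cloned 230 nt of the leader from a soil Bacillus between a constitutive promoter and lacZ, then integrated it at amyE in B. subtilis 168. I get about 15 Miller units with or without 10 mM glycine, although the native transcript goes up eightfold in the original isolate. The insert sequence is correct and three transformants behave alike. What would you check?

I'd first check whether your 230 nt contains the whole riboswitch. Bacillus glycine riboswitches typically have two aptamers that together take up nearly 200 nt, followed by a terminator, so your fragment could easily be clipped. Run the native leader through Rfam and locate the terminator hairpin and its U tract. Low, flat activity fits a damaged first aptamer with an intact terminator, whereas losing the terminator should give high, flat activity. Extra vector sequence at the 5′ end can also disrupt folding. For either problem, reclone from the native transcription start, mapped by 5′ RACE if necessary, through to the start of the downstream gene, placing it at your promoter's +1.

Next I'd suspect the fusion itself, since 15 Miller units may be little above background. Assay the parent strain and the same promoter driving lacZ without the leader. If that control is also low, fix the promoter or ribosome binding site. B. subtilis needs a strong Shine-Dalgarno sequence about 7 to 9 nt before the start codon, and a translational fusion must be in frame.

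Medium comes third. Rich broth and casamino acids already supply glycine and can mask induction, although that usually gives a high baseline. Grow in glucose minimal medium, split in early exponential phase, add 10 mM glycine to half, and sample at 30, 60 and 120 minutes.

The quickest way to separate these is RT-qPCR on that experiment, measuring lacZ and the host's own gcvT, which has a glycine riboswitch and gives you a free positive control. If gcvT doesn't rise, fix the conditions. If it rises but lacZ RNA doesn't, rebuild the construct. If lacZ RNA rises without enzyme activity, look at translation.

Should the complete leader still fail, put the 168 gcvT leader into the same backbone. If that works, measure leader and coding RNA separately in your isolate to check that glycine really increases readthrough, because the eightfold response could come from the native promoter you replaced.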